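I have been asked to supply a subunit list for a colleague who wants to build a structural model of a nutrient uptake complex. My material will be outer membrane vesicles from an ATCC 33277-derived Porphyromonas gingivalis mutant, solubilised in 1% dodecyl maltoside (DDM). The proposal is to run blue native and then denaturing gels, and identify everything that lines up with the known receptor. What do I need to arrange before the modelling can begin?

The model depends on my list, and my list depends on distinct spots. If I put this extract straight on the gel, most of its proteins will smear. I could overlook the whole complex despite having plenty of it. One wash gives much better resolution in this background, so that goes into the schedule from the outset.

First I'll take 200 µl of cold extract and add 1.8 ml of native sample buffer made with 0.5% DDM. I'll bring that back down to 200 µl on a 100 kDa ultrafilter in a refrigerated centrifuge, starting at about 3,000 × g.

Next I need a fresh protein reading, because I can't assume full recovery. I'll also test the filtrate for the receptor. Only when the gel is ready will I add 0.5 µl of 5% Coomassie G-250 to each 20 µl. After the native run, I'll soak the strip in SDS buffer, run the second dimension and send the aligned spots for identification.

Should I wash again in 0.1% DDM? That works too, but it hasn't been shown to do better, so I'll stop at one. I'll watch for smaller assemblies containing the receptor, since they could be products of dissociation and would mislead the modeller.

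Should the lane still smear, I'll compare equal protein from untreated and washed extract on one gel. With both smeared, my next attempt would be a detergent-containing glycerol gradient, followed by ultracentrifuging the fractions and loading the resuspended pellets. That route yields distinct complexes where direct loading smears, though I can't count on it after a failed wash.

I'll reserve the cold centrifuge, wash once, and pass on only those candidate subunits whose resolved spots align with the receptor.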